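Anyone making magnetic nanoparticles would assume that the iron in the flask is in the particles. Yet warm citric acid, added as a stabiliser, can etch much of it into dissolved complexes and tiny fragments. An iron assay counts them all, overstating particle mass. Knowing how much of something is present doesn't tell you where it resides.

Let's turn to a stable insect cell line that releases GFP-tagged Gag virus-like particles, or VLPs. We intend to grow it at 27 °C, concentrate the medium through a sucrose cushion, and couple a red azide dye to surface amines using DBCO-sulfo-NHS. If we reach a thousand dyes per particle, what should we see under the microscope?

That thousand comes from an assay blind to location, and such assays exaggerate one compartment whenever another holds a share. For iron, read dye, and for fragments, read the extracellular vesicles that pellet alongside our VLPs. We might expect every green spot to be red and find very few.

With human HEK293 cells, vesicles and VLPs bud from the same source yet react very unequally. The vesicle minority can monopolise the dye, and only around a twentieth of VLPs score positive. Whether insect cells behave that way needs measuring.

So label vesicles from the Gag-free parent line, matching growth, vesicle concentration and reaction conditions, and ask whether they alone give as much signal. Then count green-only, red-only and two-colour spots, and compare their red brightness, before assigning that thousand to the VLPs.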